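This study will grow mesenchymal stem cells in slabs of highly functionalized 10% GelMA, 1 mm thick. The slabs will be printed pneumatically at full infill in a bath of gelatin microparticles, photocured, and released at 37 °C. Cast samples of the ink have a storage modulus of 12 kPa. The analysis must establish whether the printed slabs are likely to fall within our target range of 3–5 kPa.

The conventional calculation treats a fully filled print as a slightly diluted, slightly porous casting. It predicts about threefold softening, which would put us on target at 4 kPa. However, bath printing can lower the storage modulus, G′, more than sixteenfold, probably because particles enter the ink and leave pores when they melt. Full infill does not prevent this loss.

1. We will plan around cast G′ divided by 15–20, or 0.6–0.8 kPa, allowing for lower values. This is an order-of-magnitude estimate, but it means we should expect to miss the target. Cell experiments will therefore wait for direct measurements.

2. We will prepare three independent print batches, each with castings from the same ink, and log extrusion pressure. Uncertainty will be calculated across print batches because the tighter agreement among castings would understate it.

3. After removing the bath, we will test 8 mm punches from both groups between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s.

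4. Separate samples will spend a day in our culture medium at 37 °C, since phosphate-buffered saline can exaggerate swelling. We will divide wet mass by freeze-dried mass. A ratio about twice that of castings will count as consistent with severe softening. We will not derive G′ from concentration-squared scaling, which would imply only a fourfold loss.

5. The measured ratio of cast to printed G′ will replace the planning factor, and printed G′ will decide whether the target is met. Any change of supplier, lot or bath will trigger a recheck.

6. Cell-laden slabs will be measured initially and during the first week, because vigorous growth can soften them further.

The planning factor has limited support and may not transfer to our materials. Dilution and reduced curing may contribute alongside pores. Our conclusions will concern bulk stiffness, which may differ from what cells sense locally.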